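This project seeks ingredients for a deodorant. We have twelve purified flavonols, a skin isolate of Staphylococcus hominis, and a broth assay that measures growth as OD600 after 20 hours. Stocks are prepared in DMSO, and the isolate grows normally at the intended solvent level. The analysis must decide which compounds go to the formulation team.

The natural first move is to try everything at one strong dose and drop whatever allows growth. That could discard useful ingredients. Against S. aureus, some flavonols inhibit at a modest concentration yet permit growth at two to four times that level, while others need high doses. Reports differ between laboratories and may not carry over to S. hominis, so we will check each compound directly.

We will test twofold dilutions from 8 to 512 µg/mL at constant DMSO, with a cell-free blank for each. For every well, percent inhibition will be 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

A compound will advance if it reaches 50% at any concentration, whatever happens above it. We will neither average across doses nor force a sigmoid fit. Where growth returns at higher doses, we will repeat the series with hourly readings for 24 hours to exclude pipetting error.

The formulators will receive the lowest concentration that reproducibly prevents growth, together with any higher ones that allow it.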